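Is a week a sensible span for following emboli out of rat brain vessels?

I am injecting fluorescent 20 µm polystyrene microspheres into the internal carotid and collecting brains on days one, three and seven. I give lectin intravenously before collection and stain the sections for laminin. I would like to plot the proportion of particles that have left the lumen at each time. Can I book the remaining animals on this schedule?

Yes, keep that schedule. Timing becomes a problem when the emboli are small fibrin clots, which in rats can be undetectable in both vessels and parenchyma within 24 hours. Those need sampling in the first hours, with durable beads added to prove delivery. Your particles are polystyrene, which fibrinolysis cannot dissolve, so they will still be there to score after a week.

Classify each sphere as inside the lumen, outside the lumen but within laminin, or beyond laminin. For each rat, divide the count in each class by the total scored, and then summarize across rats for each day. Expect nearly all to be intravascular on day one and most on day three, with something like half on their way out or outside by day seven.

The usual precautions apply. Exclude animals with few or no spheres as failed injections, and keep the dose modest because spheres block vessels and make the barrier leak. Describe your plot as microsphere extravasation, since degradable clots need not follow the same course.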